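How many things are hiding in one data point? Neuroscientists sort neurons' responses into groups to learn how many quantities a brain region tracks. Choosing the best-scoring grouping tends to give too few, probably in part because related quantities produce groups so close together that they pass for one.

Microbiologists meet a physical version. In rich broth, Candida yeast missing a wall-cutting enzyme remain attached to their daughters, and a whole bunch founds a single colony. The mechanisms differ, but in both cases several units get one entry in the ledger, which is credited with everything they contain.

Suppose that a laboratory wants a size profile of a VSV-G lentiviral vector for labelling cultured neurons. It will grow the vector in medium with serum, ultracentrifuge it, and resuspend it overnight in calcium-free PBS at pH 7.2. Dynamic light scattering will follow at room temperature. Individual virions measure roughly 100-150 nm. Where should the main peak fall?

The instrument infers size from how quickly objects wander, without seeing what they are made of. Units travelling together will register as one large, slow body. Virions could thus be merged like the yeast in a colony count, and good vector dismissed as debris.

Analogy cannot supply the size, but experience with this vector, so far limited, does. Expect a main peak near 400-500 nm, with some free particles. Despite their negative charge, the virions stick together, probably through sugars on their envelopes, and purification removes the serum proteins that keep them apart.

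To identify the peak, raise the serum-to-virus ratio. Add up to 10% serum to several dilutions of vector, hold the pH below 7.4, and run virus-free controls. Clusters should give way to a signal near 60-100 nm. Since serum contributes there too, verify that the dispersed sample retains its signal after 0.2 µm filtration.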